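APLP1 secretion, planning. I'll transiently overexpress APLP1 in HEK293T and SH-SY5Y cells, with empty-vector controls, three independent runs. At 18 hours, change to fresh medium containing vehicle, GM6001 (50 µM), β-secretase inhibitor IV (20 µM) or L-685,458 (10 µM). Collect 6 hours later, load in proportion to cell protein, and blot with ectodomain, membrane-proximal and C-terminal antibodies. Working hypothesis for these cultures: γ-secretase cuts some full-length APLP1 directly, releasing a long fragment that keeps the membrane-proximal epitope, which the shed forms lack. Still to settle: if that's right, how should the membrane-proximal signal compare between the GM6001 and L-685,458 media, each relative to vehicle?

Let's draw the two routes. Sheddases cut outside the membrane and release ectodomains lacking the membrane-proximal epitope. Direct γ-secretase cleavage releases a longer ectodomain that keeps it. GM6001 blocks metalloprotease shedding, while L-685,458 blocks the direct route.

Now suppose we reach a wrong answer with clean controls. What could they have missed? One candidate is overexpression, since excess APLP1 might saturate the sheddases and feed a route that is rarely used at natural levels. Empty vector wouldn't reveal that. It is plausible, but our hypothesis concerns these transfected cultures, and the cleavage would still depend on γ-secretase. It limits extrapolation to endogenous APLP1 without changing the prediction.

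Next, could the signal be full-length APLP1 from debris or vesicles? That would carry the epitope and persist with L-685,458, making us wrongly reject the hypothesis. It would have to rival the secreted fragment in abundance, and it would also react with our C-terminal antibody, so we are unlikely to be fooled. We should score the long band that is ectodomain-positive and C-terminal-negative.

Finally, could we be collecting fragment made before the inhibitor acted? Changing the medium removes the first 18 hours of product. Some fragment already inside the cells might still emerge, but it would need to supply much of a six-hour collection to mask inhibition. With 10 µM of this potent inhibitor, a faint residual band is more likely.

So, if the hypothesis holds, we expect the long membrane-proximal signal to be strongly reduced or absent with L-685,458, and preserved or increased with GM6001, each relative to vehicle. An increase would reflect spared full-length substrate and needn't be large, especially where β-secretase does much of the shedding. Total ectodomain signal may meanwhile fall with GM6001 and change little with L-685,458, provided direct cleavage is a minor route.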